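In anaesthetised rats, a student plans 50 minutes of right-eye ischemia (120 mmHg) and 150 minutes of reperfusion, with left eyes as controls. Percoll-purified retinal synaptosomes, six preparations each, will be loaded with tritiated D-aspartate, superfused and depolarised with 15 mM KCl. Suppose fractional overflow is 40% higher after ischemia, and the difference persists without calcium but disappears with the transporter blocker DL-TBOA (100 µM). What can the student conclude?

The obvious reading is that ischemia and reperfusion increase depolarisation-evoked release through glutamate transporters running in reverse. D-aspartate is a substrate for these carriers. Persistence of the difference without calcium argues against ordinary exocytosis, while its loss with DL-TBOA, a blocker that is not itself transported, identifies the carriers as the route. Expressing overflow as a fraction of tissue label allows for differences in loading and yield.

This could be undone if the left retina were a misleading control, altered by anaesthesia or by injury to the other eye. Anaesthesia, however, is shared by both eyes, as are circulating signals, so neither explains a difference between them. To create this result, injury to the right eye would have to cut transporter-mediated release in the left by nearly 30% within a few hours, in a way that survived synaptosome purification. Responses in a fellow eye are generally much weaker than those in the injured eye and tend to run in the same direction, which would slightly shrink the difference.

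The obvious reading therefore holds. Provided the difference is consistent across the six preparations, the student can conclude that 50 minutes of ischemia and 150 minutes of reperfusion raise potassium-evoked D-aspartate overflow from retinal synaptosomes by about 40% relative to the fellow eye, and that the extra release occurs by calcium-independent reversal of glutamate transporters.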